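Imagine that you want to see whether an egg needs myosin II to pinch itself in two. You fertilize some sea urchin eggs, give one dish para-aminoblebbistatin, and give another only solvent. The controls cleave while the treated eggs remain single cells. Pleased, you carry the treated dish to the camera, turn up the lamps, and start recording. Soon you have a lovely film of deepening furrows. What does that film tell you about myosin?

You may be tempted to say that the eggs managed without it. More likely, you switched it back on. We call this drug photostable, yet five to seven minutes of intense white fiber-optic light can release the block with no washout. Myosin and actin are already waiting at the equator, which is probably why furrows form so quickly and can go all the way.

So run it this way. Vortex the drug into calcium-free seawater at 100 micromolar, treat about an hour before cleavage for cold-grown purple urchins, and put foil over the dish. Let the controls be your clock. Peek only at small, disposable samples in dim light, and keep the lights low when you fix. When you actually want furrows, give a sample the full lamps.

Our knowledge here is qualitative and comes from one species. We think light inactivates the drug, but heat could contribute. Try several exposures, watch the thermometer, and compare with treated siblings kept equally warm in the dark.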